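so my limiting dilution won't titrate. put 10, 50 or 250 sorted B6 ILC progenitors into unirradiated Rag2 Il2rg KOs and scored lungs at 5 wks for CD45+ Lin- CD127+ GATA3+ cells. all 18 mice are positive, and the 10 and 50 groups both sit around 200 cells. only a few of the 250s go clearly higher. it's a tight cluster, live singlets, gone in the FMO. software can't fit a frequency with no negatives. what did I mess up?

Your transfers may be fine. A floor of 200 cells that ignores a fivefold dose change is most likely host background, with real engraftment in those few high 250s. These hosts lack mature ILC2s, but their lungs can retain immature Lin- CD127+ cells, some GATA3-high, and your panel doesn't distinguish donor from host.

Not every lab sees these cells, and nonspecific antibody binding could also give a floor. An FMO excludes neither, since both disappear when you omit the antibody. The quickest test is to put three or four uninjected knockouts through the same digest and full stain, alongside a B6 lung. If they also give about 200 in your original gate, you have your answer. If they're empty, check for sample carryover by running buffer between tubes. Add Fc block and CD90 to tighten the gate, and require ST2 and CD25, which the residual host cells lack. That final gate should be essentially empty in uninjected mice and well populated in B6.

For the repeat, use CD45.1 donors (assuming CD45.2 hosts), stain both alleles, and include PBS-injected mice to set your positivity threshold in advance. If only a few 250s engrafted, your doses are low, so try 50, 250 and 1,000 with six to eight mice each. Without congenic donors, score ST2+ CD25+ cells, and sort and genotype any doubtful population for wild-type Rag2 to check origin.

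You may salvage a provisional frequency by rescoring this run against uninjected controls, say above their mean plus three SDs, though small grafts will be missed.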